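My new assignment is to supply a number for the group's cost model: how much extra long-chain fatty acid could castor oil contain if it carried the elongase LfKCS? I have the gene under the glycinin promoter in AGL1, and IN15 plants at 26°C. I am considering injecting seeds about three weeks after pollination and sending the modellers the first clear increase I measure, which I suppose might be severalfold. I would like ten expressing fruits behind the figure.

First, I must move the injection to about 40 days after pollination. The model needs a change that lasts, and seeds injected at 20–30 days nearly all abort within 20 days, so I could hardly follow them. Their survival at five days, about half, would give me false comfort. Waiting until 50 days would save more fruits, but oil synthesis is slowing by then.

Next comes the flower count. Even at 40 days I should expect to lose half or slightly more. Assuming 40% survival and expression in 60% of survivors, I need 10/(0.4 × 0.6), or about 42 fruits, for the last harvest. I will add fruits for two earlier harvests, remembering that five-day losses are smaller, and do the same for the empty vector. Every flower gets a date tag at pollination.

For the inoculum, I will grow the bacteria to an optical density of 0.2, pellet them, and resuspend them in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. I will pass a 0.33 mm needle through the fruit wall into the endosperm, make a second hole in the seed to release pressure, and infiltrate 300 µL. These settings are workable, though not established as the best.

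I will harvest 5, 10 and 20 days after injection, confirm expression, and compare both fatty acids and abortion rates with controls injected and collected at the same ages.

I cannot simply send the first increase. With this very construct, a severalfold rise in a trace fatty acid at five days can be gone by 20. That pattern would show an active enzyme without supporting any lasting gain. I will give the modellers the day-20 difference from controls, labelled as a transient result in developing seed, and enter no gain if the difference has disappeared.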